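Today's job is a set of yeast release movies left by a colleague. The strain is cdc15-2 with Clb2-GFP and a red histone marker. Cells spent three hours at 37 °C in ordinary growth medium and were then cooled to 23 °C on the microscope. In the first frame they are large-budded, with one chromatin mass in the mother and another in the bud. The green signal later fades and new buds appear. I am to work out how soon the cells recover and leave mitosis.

The usual approach is to time the fall in Clb2 and call it recovery, and its weakness is that the fall reports only APC/C activity. It says nothing directly about attachment. That matters after a long nocodazole block is washed away, when kinetochores are recaptured slowly and perhaps half or more of the exiting cells start degradation with Mad2 still localized. With such movies I would have to score Mad2 at the onset in each cell.

Does that apply here? My cells already have two separated chromatin masses in the first frame. They built spindles without any poison, passed the attachment checkpoint, and stopped in late anaphase because Cdc15 was inactive. Cooling restores the mitotic exit network and allows the remaining Clb2 to be destroyed. No reattachment is pending, so the ordinary reading holds.

My plan is therefore simple.

1. I will set time zero at the temperature shift and note how long the stage takes to cool, since that lag enters every measurement.
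2. I will segment mother and bud as one object and average their GFP after subtracting background, because both contain a share of the Clb2.
3. I will smooth the traces and find where each begins a lasting decline. Cooling can shift the focus, so I will check the earliest calls against the images.
4. I will tally cells that never degrade Clb2, or do so only partly, in their own categories so that a poor release stays visible.
5. I will note rebudding as confirmation that a new cycle has begun.
6. I will summarize onset times by their median and spread for each culture, alongside the fraction released.

The figure can say that these are times of recovery from the cdc15-2 block, measured by Clb2 degradation. The existing channels are enough.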